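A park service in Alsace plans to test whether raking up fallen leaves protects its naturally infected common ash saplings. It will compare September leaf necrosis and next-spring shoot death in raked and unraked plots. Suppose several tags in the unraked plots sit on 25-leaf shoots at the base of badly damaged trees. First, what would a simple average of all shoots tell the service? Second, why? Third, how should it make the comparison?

1. A hasty average could understate damage in the unraked plots, hiding some of any benefit from raking.
2. On common ash saplings, very vigorous shoots, typically collar sprouts, have less leaf necrosis and die far less often by the next growing season. This rests on a few shoots compared without matching.
3. The service should rate tree health from crowns and compare treatments using shoots with at most 20 leaves. It should declare the exclusion and list the leafier shoots' share, necrosis and mortality separately for each treatment.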